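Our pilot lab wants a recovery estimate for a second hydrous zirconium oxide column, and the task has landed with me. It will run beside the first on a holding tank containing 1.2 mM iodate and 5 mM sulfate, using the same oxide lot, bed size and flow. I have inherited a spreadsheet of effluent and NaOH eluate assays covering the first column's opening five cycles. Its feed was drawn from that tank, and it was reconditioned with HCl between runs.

The usual approach is to divide iodate stripped by iodate bound and apply that ratio to the next column, which goes wrong when the two are loaded under different conditions. In particular, concentrated pure iodate leaves an alkali-resistant residue that is mostly absent after dilute loading with sulfate, possibly because sulfate competes for the sites responsible. Transferring that residue as a fraction understates recovery, and transferring it per gram can predict almost none.

My spreadsheet, though, comes from the tank water itself. Iodate, sulfate and pH already match, as do the material and flow. The ordinary ratio is the right estimate, and I need no new loading experiment.

First I'll work out the amount bound in each cycle as Σ(C₀ − C)ΔV, where C₀ is the tank concentration, C is the effluent concentration and ΔV is the fraction volume. I'll sum until the effluent has settled at C₀. Any fractions above C₀ stay in as negative terms, since sulfate can displace iodate that was bound earlier.

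Next I'll total concentration times volume across the eluate fractions, through to where release becomes negligible. Dividing this by the amount bound gives that cycle's recovery. Dividing the amount bound by the oxide mass gives the working capacity, which I would expect to be a few tenths of a millimole per gram at most.

I'll use cycle one to forecast start-up, because fresh oxide can return less even with sulfate present. The mean and spread of the other four will describe routine operation. I expect those recoveries to be close to complete, and I'll request an iodine assay on the solid if there is a clear shortfall.

Finally, I'll specify the regeneration for the new column: a brief rinse, 0.1 M NaOH until release is negligible, another rinse, and 0.1 M HCl until inlet and outlet pH agree. The first column's figures can go into the estimate without adjustment.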